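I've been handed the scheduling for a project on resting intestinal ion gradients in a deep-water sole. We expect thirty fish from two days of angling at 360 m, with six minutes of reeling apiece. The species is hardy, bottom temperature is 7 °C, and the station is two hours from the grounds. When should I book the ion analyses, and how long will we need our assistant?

The dates depend on when the fish will be fit to sample. Each arrives after being pulled at speed through a solution unlike its own contents. That can load a specimen with its surroundings, leaving an early measurement to describe the journey.

Here the load would be seawater, raising anterior Na⁺, Cl⁻ and osmolality and thinning the Mg²⁺. A tidy two-day schedule could buy us a false absorption gradient.

Since even so short a haul probably floods the anterior gut, I need to budget for recovery. We'll dissect ten aboard as the capture-affected group and put twenty directly into aerated seawater at 7 °C. Nobody knows the minimum wait, so I'll sample around days 10, 21 and 35 to see whether values flatten, blocking out four days without feeding or handling before each. I'll book analyses after every batch and keep the assistant and tanks available for seven weeks.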